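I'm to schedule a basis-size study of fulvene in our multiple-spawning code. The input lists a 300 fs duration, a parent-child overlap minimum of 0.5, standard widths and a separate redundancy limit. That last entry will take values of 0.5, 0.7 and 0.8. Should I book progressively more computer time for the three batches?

This resembles raising omax in FMS90, where one number is both the minimum parent-child overlap and the maximum overlap with existing functions after back-propagation. Raising it there can reject useful children and slow decay, which is why people stay near 0.4 to 0.6.

That reversal needs the two tests to share a value. Ours have their own inputs, and the parent-child minimum stays at 0.5 throughout. Increasing the redundancy limit only makes the duplicate test easier to pass.

I can therefore plan for the basis to grow or level off, as usual. I'll time the 0.5 batch first, book longer slots for 0.7 and 0.8, and compare the populations in that order.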